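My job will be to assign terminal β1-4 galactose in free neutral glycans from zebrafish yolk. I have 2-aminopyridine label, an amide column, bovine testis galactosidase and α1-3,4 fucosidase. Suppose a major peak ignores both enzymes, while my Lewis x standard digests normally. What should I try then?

I would be trusting recognition of one form to cover them all, when a small alteration can hide a target. One antibody largely misses a particular oxidized form of the protein PTEN, probably through masking of its binding site. My galactosidase could similarly overlook galactose, leaving me with a false negative.

Zebrafish can put a second galactose, β1-4-linked, on that of Lewis x, and this stops both my enzymes. A stationary peak therefore would not prove absence. I will turn to LC-MS. With one core N-acetylglucosamine, two ordinary Lewis x antennae give a labelled, protonated mass near 1808.7. An extra 162 or 324 Da suggests caps, though mannose weighs the same. I will locate the addition by MS/MS, and leave its linkage unassigned until an authentic standard, or methylation analysis and NMR, establishes it.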